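When a surface protein carrying the amino acid BCNK is labeled with a tetrazine dye on live cells, labeling slows sharply far short of completion. A 1-2 minute burst gives way to a rise over tenfold slower, so five minutes at a cell-tolerated dose labels only about a fifth of the copies, even at an exposed site. Extra dye gives diminishing returns, and warming adds little. Treating the slowdown as saturation, or calculating yield from solution kinetics, then makes you undercount the protein.

This pattern is established for one IL-4 receptor site with tetrazine-Alexa568 on HEK293T cells. Results differ between labs, so check your own system. Yield also varies with site and ligand binding, and may vary with dye.

One untested explanation is that charged dye crosses the cell's sugar coat slowly. Alternatively, leftover free BCNK may consume the dye.

Either way, measure the labeled fraction. The calibration below is reproducible, though it has not been compared directly with calculated yields.

1. Label pre-chilled cells expressing your protein, tagged with cytoplasmic eGFP, using 1.6 µM dye for 5 minutes on ice. In practical experience, cells start looking abnormal at higher concentrations.
2. Measure the brightness per molecule of eGFP and dye in solution by fluorescence correlation spectroscopy at your imaging settings. First react 100 nM dye with a 500-fold excess of BCNK for 30 minutes, because tetrazine quenches fluorescence.
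3. Image 15-40 cells and divide each channel's membrane photon count rate by its fluorophore's brightness to obtain molecule numbers.
4. Divide the eGFP number by 0.8 to allow for dark molecules. The dye number divided by this result is the labeled fraction.

Before counting, measure the fraction after 2, 5 and 30 minutes of labeling, using cells without BCNK for background. Overcounting eGFP mimics poor labeling, so confirm that a saturating, fully labeled 1:1 ligand reads 100% on the protein lacking BCNK. If click labeling slows far below 100%, keep dose, timing, cell density and washes constant, and correct your counts. If it approaches 100% in healthy cells, use the shortest sufficient time with little or no correction. This check detects a shortfall without identifying its cause.

Uncalibrated staining is enough to show that a protein reaches the surface, or to compare one construct's expression among cells labeled together in the same ligand state. For absolute numbers, divide dye counts by the fraction you measured for that site and ligand state.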